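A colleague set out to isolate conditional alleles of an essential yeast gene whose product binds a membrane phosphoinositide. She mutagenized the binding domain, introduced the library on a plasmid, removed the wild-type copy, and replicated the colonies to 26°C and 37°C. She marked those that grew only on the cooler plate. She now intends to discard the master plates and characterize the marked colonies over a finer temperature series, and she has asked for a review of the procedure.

She should keep the masters and replicate them again, this time to 26°C, 35°C, and 37°C. Her finer series comes too late, because it examines only colonies that already failed at 37°C.

The hottest plate is not necessarily the hardest test. Warming changes the cell as well as the protein, and mutants altered near a lipid pocket can fail at 35°C while growing at 37°C. A heat-induced rise in PI(4,5)P2 is one possible reason. Her procedure would throw such mutants away as healthy.

After two days, she should pick everything that grows at 26°C and fails on either warm plate. She can then spot those candidates beside wild type at 26, 30, 35, and 37°C, with a thermometer in each incubator. Any reversal should be repeated, and each allele's restrictive temperature should be the one where it grows worst.

The 37°C plate should stay. Screens at that temperature can succeed, and reversal has been seen in too few alleles to establish that 35°C is better for her gene.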